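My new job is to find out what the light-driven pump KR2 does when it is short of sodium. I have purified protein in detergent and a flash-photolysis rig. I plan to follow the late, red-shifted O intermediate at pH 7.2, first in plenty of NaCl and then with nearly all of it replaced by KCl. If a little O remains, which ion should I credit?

I can't assume the replacement salt is inert. For KR2 in detergent at pH 7.2, O is barely visible in 1 mM NaCl, yet adding 110 mM KCl brings out a small signal. Labs differ on this, so I need to check my own sample against a potassium-free buffer with identical sodium and pH. That will show how much of the remainder depends on KCl. Neither seeing O nor missing it tells me which ion moves. I'll add the third buffer and name the ion only from transport measurements.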